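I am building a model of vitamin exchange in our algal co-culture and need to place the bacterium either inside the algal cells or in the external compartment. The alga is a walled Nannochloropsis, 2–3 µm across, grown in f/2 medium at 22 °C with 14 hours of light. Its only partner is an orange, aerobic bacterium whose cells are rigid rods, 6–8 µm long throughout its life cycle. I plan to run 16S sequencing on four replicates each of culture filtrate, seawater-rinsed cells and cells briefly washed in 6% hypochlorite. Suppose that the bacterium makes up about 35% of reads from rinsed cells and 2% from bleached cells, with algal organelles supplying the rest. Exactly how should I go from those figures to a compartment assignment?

The tempting reading is that bleach strips away outside bacteria, so the 2% that remains is inside. Before interpreting that remainder, though, we should ask whether the bacterium could fit there. We have a rigid rod at least 6 µm long and a walled alga at most 3 µm across, so the shortest rod is twice the width of the largest host.

Could it coil up, or enter as a smaller form? Its rigidity rules out the first, and its length throughout the life cycle rules out the second. Could the alga stretch around it? We would then have conspicuously enlarged cells, rather than the walled 2–3 µm cells we have. Nor can we assign the reads to a smaller resident, since this is the only partner.

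What would the figures mean, then? Rinsing can leave attached bacteria behind, and rods this long can be retained on a filter or pelleted with the algae even when unattached. The 35% therefore doesn't establish attachment, and a filtrate with few bacterial reads wouldn't either.

Likewise, being inside an alga is only one way to escape bleach. The 2% could come from rods sheltered in clumps, residual DNA from dead cells, or carryover between samples. Both percentages are also relative to organelle DNA, whose recovery bleach may change, so we can't divide one by the other to obtain an internal fraction. Four replicates could agree closely and share all these biases.

We should put the bacterium entirely in the external compartment, with vitamins passing between the partners through the medium and across the algal wall and membrane. The read percentages don't enter that assignment, and we don't need the sequencing to make it. Given the stated dimensions, we can be essentially certain.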